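A tube of amyloid-beta mixed with an amphipol polymer can be full of fibrils while the fibril dye thioflavin T barely glows. Possibly the polymer covers the grooves where the dye sits, making aggregation seem inhibited.

Under the electron microscope, certain antibody fragments appear on lone subunits of HIV's envelope protein but not on closed three-part assemblies. They seem to break the assembly, although neighboring subunits probably just cover their site. In both cases, an inaccessible structure may pass for a missing one.

**Exercise**

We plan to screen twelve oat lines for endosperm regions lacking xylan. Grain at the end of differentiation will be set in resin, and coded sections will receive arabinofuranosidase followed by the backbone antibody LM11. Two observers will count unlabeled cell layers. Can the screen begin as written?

**Solution**

The score treats no binding as no material, although concealment gives the same reading. LM11 is our dye or fragment, and groups attached to xylan are our covering. Even ordinary oat keeps three to four nearly blank layers beneath the aleurone after this enzyme, so normal lines could be selected as deficient.

Revise the screen first. Arabinofuranosidase unmasks only some xylan, whereas NaOH makes those layers label strongly, probably by deacetylation. Give sections 30 minutes in 2 M urea, wash, and pilot 0.1 M NaOH for 30–60 minutes at room temperature. Rinse to neutrality before staining, and shortlist a line only if its blank regions persist after alkali.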